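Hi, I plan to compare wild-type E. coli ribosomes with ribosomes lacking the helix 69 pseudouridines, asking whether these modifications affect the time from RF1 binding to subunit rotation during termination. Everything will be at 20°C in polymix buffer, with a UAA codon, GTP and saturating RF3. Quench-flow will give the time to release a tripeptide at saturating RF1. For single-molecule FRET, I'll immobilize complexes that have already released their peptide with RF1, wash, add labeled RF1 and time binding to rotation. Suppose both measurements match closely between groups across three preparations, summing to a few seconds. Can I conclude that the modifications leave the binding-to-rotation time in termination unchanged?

We want the time from RF1 binding a ribosome that still carries its peptide to that same ribosome rotating. Adding two measurements gives us that only if they cover the whole path between them.

Several worries are minor. Buffer, temperature and codon are matched, saturating factors largely remove waiting for binding, and three preparations make a chance match unlikely. The dye and surface could alter rates, but both groups experience them, and we have no particular reason to expect them to cancel a difference.

Now let's mark where the first clock stops. The quench denatures the ribosome, so any peptide cut from its tRNA counts as released, even if it was still in the tunnel. We are therefore timing hydrolysis. The second clock starts on complexes that have already met RF1 and been washed. That preparation gives them minutes to lose the peptide, shed RF1 and relax, after which we watch a fresh RF1 bind. Anything that happens only once after hydrolysis, such as peptide departure or rearrangement of the newly deacylated tRNA and the original RF1, can finish unobserved between our two clocks.

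Could that interval be negligible? A tripeptide might leave quickly, but neither assay shows that it does, or that rebound RF1 recreates the state just after catalysis. Our sum of a few seconds puts no upper limit on a step it omits. And helix 69 contacts both RF1 and the P-site tRNA while bridging the subunits, so its pseudouridines could plausibly affect exactly this transition. The mutant could pause there for many seconds and both measurements would still match.

We can conclude that hydrolysis and rotation after rebinding are unchanged under these conditions, but extending that to termination risks missing a real effect. Before making that claim, we should deliver labeled RF1 with RF3 and GTP to immobilized complexes still carrying their peptide, and time from first binding to rotation directly.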